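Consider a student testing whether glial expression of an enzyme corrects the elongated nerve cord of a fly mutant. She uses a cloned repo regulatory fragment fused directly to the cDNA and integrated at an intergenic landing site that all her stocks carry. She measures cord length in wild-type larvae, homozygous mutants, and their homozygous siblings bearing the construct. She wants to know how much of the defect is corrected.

The plain mutant siblings are the appropriate baseline. A different baseline is needed when expression depends on a driver that may itself alter the phenotype, as with repo-GAL4, an insertion that disrupts repo. Here the regulatory fragment is a cloned copy, both native repo genes are intact, and no GAL4 is present.

The student therefore proceeds as usual. With mean lengths M for mutants, R for construct-bearing mutants and W for wild type, she reports M − R with its confidence interval. The fraction corrected is (M − R)/(M − W).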